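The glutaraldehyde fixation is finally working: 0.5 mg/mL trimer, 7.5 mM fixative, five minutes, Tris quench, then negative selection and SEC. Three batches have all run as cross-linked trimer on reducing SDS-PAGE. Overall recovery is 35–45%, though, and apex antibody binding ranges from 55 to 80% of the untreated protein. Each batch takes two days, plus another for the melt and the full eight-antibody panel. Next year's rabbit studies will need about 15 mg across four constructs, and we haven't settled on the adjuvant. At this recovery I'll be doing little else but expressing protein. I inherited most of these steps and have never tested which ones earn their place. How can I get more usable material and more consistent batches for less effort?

I'd test dropping the negative selection first, since it may cost both time and protein. At 40% recovery you need nearly 40 mg of input, whereas 60% would bring that to 25 mg.

Split one fixed batch, run half through the full process and half straight to SEC, and measure protein after every step, including concentration. If non-neutralising antibody binding is equally low in both, drop the selection for that construct. If it removes a lot, try selecting before fixation or improving the starting trimer. Keep SEC to remove cross-linked aggregates.

The variable apex binding most likely comes from the fixation, because glutaraldehyde modifies lysines and five minutes leaves little room for timing errors. Use a fresh EM-grade ampoule, amine-free buffer, and the same temperature and mixing each time. Try 2.5, 5 and 7.5 mM on 50 µg portions, and take the mildest that still gives cross-linked trimer. If apex binding stays poor, try EDC/NHS.

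Choose the adjuvant before scaling up, since it affects whether you can skip fixation. At 37°C, even thermostable unfixed Env trimers can lose all detectable binding within three days in carbomer-lecithin (Adjuplex). Saponin complexes are gentler, and fixation protects in both. Compare fixed and unfixed protein in each candidate at 37°C by antibody binding and native gel at 0, 6, 24 and 72 hours and a week. Unfixed protein is an option where it holds up, though this won't establish immunogenicity.

Then make one or two large batches per construct, keeping to 0.5 mg/mL. Check each with a gel, the SEC trace, one apex antibody and one non-neutralising antibody, saving the melt and full panel for the final pools. Freeze aliquots without adjuvant.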